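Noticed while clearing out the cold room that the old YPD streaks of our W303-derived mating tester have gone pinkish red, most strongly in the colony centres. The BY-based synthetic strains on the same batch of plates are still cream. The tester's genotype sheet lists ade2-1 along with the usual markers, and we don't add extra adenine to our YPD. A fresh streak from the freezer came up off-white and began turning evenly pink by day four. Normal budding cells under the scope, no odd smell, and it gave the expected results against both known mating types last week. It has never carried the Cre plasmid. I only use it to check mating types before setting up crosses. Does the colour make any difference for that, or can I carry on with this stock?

You can carry on with this stock, as the colour makes no difference to mating type tests. It is just what an ade2-1 strain should do on unsupplemented YPD. Once the cells use up the available adenine, they turn on their own purine synthesis, stall at the Ade2 step and accumulate an intermediate that becomes a red pigment in the vacuole. Colony centres are oldest and run short first, while your BY strains stay cream because they are ADE2. Last week's results against both known mating types show that the tester does its job.

For routine use:

1. Work from a reasonably fresh patch, grown overnight or for two days at 30 °C, because cells from old plates mate less efficiently whatever their colour. Replace the working plate from the freezer about monthly.

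2. If you prefer cream colonies and slightly better growth, add about 40 mg/L adenine sulfate to the YPD. This is optional.

3. Restreak from typical pink colonies. The occasional white ones are often petites or have picked up another mutation affecting the adenine pathway.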